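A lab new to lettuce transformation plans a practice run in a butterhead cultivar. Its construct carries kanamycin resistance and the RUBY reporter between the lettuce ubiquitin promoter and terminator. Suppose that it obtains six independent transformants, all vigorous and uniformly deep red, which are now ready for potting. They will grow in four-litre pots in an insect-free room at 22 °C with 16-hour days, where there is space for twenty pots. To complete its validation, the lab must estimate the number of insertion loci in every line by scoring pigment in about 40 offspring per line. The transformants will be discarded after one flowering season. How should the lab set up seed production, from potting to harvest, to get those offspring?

Can I simply let the plants self? Lettuce normally self-pollinates without insects, and these pots and long days should support flowering, although a butterhead may bolt slowly. Among 40 offspring, I would expect 40 ÷ 4 = 10 green seedlings for one locus and 40 ÷ 16 = 2.5 for two unlinked loci, enough for a rough estimate.

Would chimerism or silencing defeat that? Uniform colour argues against chimerism, and strong expression from a native promoter is reassuring, though pigment only counts active loci.

Does vigour guarantee seed? No, because leaves tell me little about fertility. RUBY diverts tyrosine into betalain, and this promoter should also be active in flowers. I infer a risk that heavy expression impairs pollen or seed set. All six lines are deep red, so they could fail together.

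Could I wait and see? By the time empty heads appeared, newly sown mates would be months from flowering. There are 20 − 6 = 14 spare places, so raising them now costs little.

Would crosses still answer the question? Yes, I would expect 40 ÷ 2 = 20 green offspring for one locus and 40 ÷ 4 = 10 for two. I would use the transformants as mothers, because accidental selfing of a wild-type mother would add misleading green seedlings.

What would I do, then? I would pot, stake and separate all six for selfing, with two precautions. First, I would sow about twelve wild-type plants in three staggered batches, starting at potting. Second, I would check the earliest heads for pollen and filled seed, and give any failing line wild-type pollen each morning, after rinsing and drying its stigmas. I would harvest ripe heads repeatedly, about two to three weeks after flowering, aiming for 100 seeds per line and keeping selfed and crossed lots separate.

I expect this to supply enough offspring, with moderate confidence for all six lines, since donor pollen cannot rescue female sterility.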